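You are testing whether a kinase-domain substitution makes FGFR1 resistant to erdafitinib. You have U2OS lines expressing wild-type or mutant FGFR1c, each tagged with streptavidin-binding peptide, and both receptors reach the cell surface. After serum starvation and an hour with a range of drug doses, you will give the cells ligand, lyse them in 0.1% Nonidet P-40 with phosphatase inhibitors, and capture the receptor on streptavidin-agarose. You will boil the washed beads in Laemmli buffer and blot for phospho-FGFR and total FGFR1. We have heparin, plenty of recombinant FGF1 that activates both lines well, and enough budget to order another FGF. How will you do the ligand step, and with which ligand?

Start with what the blot will measure. You are capturing tagged FGFR1c and comparing its phosphorylation with its total amount, so the ligand only needs to activate that receptor strongly and reproducibly. Your FGF1 already does so in both lines.

The obvious worry is that FGF1 activates every FGFR, including those native to U2OS, and phospho-FGFR antibodies distinguish them poorly. In whole lysate that could mislead you. Here, however, the beads select the tagged receptor. Some native partners might survive the mild detergent, but they should be a small minority after washing, and they remain drug-sensitive, so they are unlikely to mimic resistance. Buying FGF2 would not remove the issue anyway, since it also activates several FGFRs.

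Next, consider the amounts. FGF1 at 100 ng/mL is about 6 nM, or 24 picomoles in 4 mL. A million cells carrying a few hundred thousand receptors each hold about half a picomole, so ligand is in large excess. The same volume of 1 nM erdafitinib contains four picomoles, so receptor binding should barely deplete it at that dose. FGF1 is unstable when warm, but heparin protects it and helps assemble the signalling complex.

Timing matters too. Phosphorylation rises within minutes, whereas substantial receptor degradation takes tens of minutes or longer, so ten minutes should catch a strong signal. Changing to drug-free medium would be a real mistake, because erdafitinib is reversible, and receptors that release it could phosphorylate during stimulation. Adding a small volume of ligand directly avoids this.

I would use your FGF1 and order nothing. Spike it into the drug-containing medium to 100 ng/mL with 10 µg/mL heparin, leave the cells for ten minutes at 37 °C, then chill and lyse immediately. Include unstimulated and stimulated vehicle controls for each line, and express the phospho-to-total ratio relative to that line's own stimulated control, so that a more active mutant is not mistaken for a resistant one. I am confident this will reveal any substantial shift in drug sensitivity.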